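Test partition alleles in trans as well as in cis

When characterizing plasmid partition mutants, it is usual to put each allele into the plasmid's own partition locus and measure loss. Reading a near-wild-type rate as evidence of a nearly normal protein is unsafe. In E. coli mini-F, SopB variants that stimulate the SopA ATPase poorly raise loss barely or only severalfold in cis, yet raise it hundreds of times when sopAB is expressed from a separate plasmid. A constitutive promoter in cis does not expose these defects.

Alongside the cis assay, supply the operon in trans to a centromere-only test plasmid. This separates weakened alleles in line with their biochemical defects while wild type stays stable. Clone each sopAB allele, with its Shine-Dalgarno sequence, under the lac promoter in a low-copy pSC101 vector. Combine it with a mini-F that retains sopC but lacks sopAB and functional ccdB, in a host without LacI. Expect about tenfold the native Sop protein level.

Pregrow with selection for both plasmids, then dilute into M9 with 0.4% glycerol, 1 µg/ml thiamine and 20 µg/ml leucine, dropping mini-F selection. Use 37°C as a starting temperature. Sample at intervals, plate on LB, replica-plate to selective medium and calculate loss per generation. Run at least three assays with wild-type, partition-free and cis controls, and immunoblot SopA.

One possible explanation for the difference between layouts is that SopB made far from sopC is scarcer there, magnifying its defects. Another is that the higher Sop level sensitizes the mutants. The setup above works whichever is right, but trans supply at native levels might not.

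In a different system, check that wild type keeps the test plasmid fully stable and that a known weak allele differs more from wild type than it does in cis. If either fails, measure protein levels and try adjusting expression first.

The large effect is established for SopB alleles weak in ATPase stimulation, in the K-12 strain MC1061 in minimal glycerol medium. The assay window is narrower in a LacI-producing host with lower expression. Other mutation classes and partition systems are untested, so treat a mild cis phenotype there as leaving protein function unresolved. Cis loss remains the valid measure of what the natural plasmid tolerates, which trans rates do not represent.

By default, run both layouts, using cis to judge natural plasmid stability and trans to expose and rank weakened alleles.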